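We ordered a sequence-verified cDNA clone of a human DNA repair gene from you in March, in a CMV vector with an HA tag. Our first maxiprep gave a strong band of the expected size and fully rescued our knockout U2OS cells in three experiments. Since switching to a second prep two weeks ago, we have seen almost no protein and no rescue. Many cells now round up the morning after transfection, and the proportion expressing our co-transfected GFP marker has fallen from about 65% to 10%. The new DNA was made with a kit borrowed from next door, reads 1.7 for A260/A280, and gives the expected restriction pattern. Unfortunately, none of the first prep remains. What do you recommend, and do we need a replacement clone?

You probably don't need a replacement. Rounding cells and falling GFP point to a toxic prep, most likely from endotoxin, which neither A260/A280 nor a digest detects.

- Retransform the remaining DNA, pick a single colony and use an endotoxin-free maxiprep kit. Confirm it by whole-plasmid sequencing and save a glycerol stock.
- Meanwhile, transfect GFP with either the suspect prep or a trusted plasmid, keeping total DNA equal. If only the suspect mix fails, the prep is responsible.
- If both fail, try fresh transfection reagent and low-passage cells, and test for mycoplasma.

Check the concentration by fluorometry too, since contaminants can inflate absorbance readings and upset your DNA to reagent ratio. A replacement is only warranted if sequencing shows a change.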